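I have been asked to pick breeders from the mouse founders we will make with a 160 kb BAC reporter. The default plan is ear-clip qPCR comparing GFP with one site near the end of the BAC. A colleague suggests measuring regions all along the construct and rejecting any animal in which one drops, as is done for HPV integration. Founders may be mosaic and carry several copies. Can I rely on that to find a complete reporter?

I should use the multi-region panel to shortlist founders, and let sequencing settle the choice. With just two sites, I would pass a BAC that had lost an enhancer anywhere else.

The logic is secure, since a ratio responds only when its amplicon is interrupted. For cervical HPV, spanning E1 through L1 takes misses from about a quarter to below a tenth. But that is a tiny genome covered by 1–2 kb products. Scattered assays over 160 kb will leave large gaps, and I can't assume a similar benefit. Extra copies could also mask a broken one, or several fragments could supply every target without any being whole.

So I'll place assays at both ends, on each known regulatory element and at intervals between, dividing each by GFP. Ten replicates of intact BAC in mouse DNA will show whether 0.9 is a sensible cutoff. I'll check passes and failures against junction sequencing before discarding animals.

Then I'll breed low-copy founders with no drop, retest their pups, and establish the line from those whose insert is complete by long-read sequencing.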